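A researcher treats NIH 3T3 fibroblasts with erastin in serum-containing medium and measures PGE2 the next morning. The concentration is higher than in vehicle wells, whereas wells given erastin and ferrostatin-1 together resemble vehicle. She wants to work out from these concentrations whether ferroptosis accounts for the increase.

Compare co-treatment with ferrostatin-1 alone. Let untreated cells yield concentration B, and let erastin multiply it by k. Ferrostatin-1 scales even healthy cells' output by s, giving sB. Co-treatment gives rsB, where r is the remaining induction.

Matching vehicle means only that rs = 1, which also holds with induction untouched if s = 1/k. Dividing co-treatment by inhibitor alone isolates r. Dependence is supported when r is near one and clearly below k.

Concentrations also rise when dying cells stop consuming serum oxylipins, so erastin wells must additionally exceed cell-free medium.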